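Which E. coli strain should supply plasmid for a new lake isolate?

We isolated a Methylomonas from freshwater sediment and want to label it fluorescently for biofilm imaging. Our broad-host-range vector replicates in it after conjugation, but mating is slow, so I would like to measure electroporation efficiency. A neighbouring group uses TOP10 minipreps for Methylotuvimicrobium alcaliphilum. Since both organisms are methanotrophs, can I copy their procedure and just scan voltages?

Test the DNA source before you scan voltages. Each host leaves its own methylation pattern on a plasmid, and a better pulse is unlikely to rescue DNA that the recipient destroys.

Your neighbours' choice suits M. alcaliphilum, where Dam⁺ Dcm⁺ DNA works and DNA lacking Dcm can fail, although the evidence is slim and the mechanism unsettled. Even its relative M. buryatense differs, since it can reject that same kind of DNA while accepting plasmid reisolated from its own cells.

Prepare your vector from TOP10 for both marks, from a Dam⁺ Dcm⁻ strain such as BL21 for Dam only, and from JM110 for neither. Because conjugation works for you, also recover the plasmid from your isolate. Clean all four preparations alike and pulse equal plasmid amounts into one batch of cells, with a no-DNA control.

Repeat this about three times, compute colonies / (micrograms of DNA × fraction plated) and verify colonies by PCR. Then keep the best source fixed while you optimize washing, voltage and recovery.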